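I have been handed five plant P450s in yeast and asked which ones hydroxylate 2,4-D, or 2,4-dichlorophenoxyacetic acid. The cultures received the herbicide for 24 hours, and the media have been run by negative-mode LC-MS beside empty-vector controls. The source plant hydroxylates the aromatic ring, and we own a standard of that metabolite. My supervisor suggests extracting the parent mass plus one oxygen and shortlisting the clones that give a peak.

Is one added oxygen the right search after a whole day in live cells? It can fail when the enzyme attacks an aryl methyl group, as with pinoxaden. That creates a primary alcohol, which may pass through the aldehyde to the carboxylic acid and vanish from the chromatogram.

But 2,4-D has no methyl group. The ring hydroxylation I am looking for gives a phenol, and the carbon carrying that hydroxyl has no hydrogen to lose. It cannot take the aldehyde route to an acid. The suggested search is right, and I have no reason to add a +29.974 Da target or repeat the cultures with earlier harvests.

I will extract the deprotonated parent at m/z 218.962 and the hydroxylated product at 234.957. A hit must show the two-chlorine isotope pattern, match our standard in retention time and fragmentation, and exceed the empty-vector signal. Clones that pass go on the shortlist, and I will record the others as giving no detectable product in this culture assay.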